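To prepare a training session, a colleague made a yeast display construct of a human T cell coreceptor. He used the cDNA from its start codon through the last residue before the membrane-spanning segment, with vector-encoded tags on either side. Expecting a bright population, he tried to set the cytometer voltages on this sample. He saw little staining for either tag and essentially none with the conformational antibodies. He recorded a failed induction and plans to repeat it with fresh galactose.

Fresh galactose will not help if the insert is responsible. His construct retains the native signal peptide and may also end in a hydrophobic stretch beyond the fold. Either can suppress both tags and cripple conformational binding despite normal induction. He should set voltages using a reliably displayed protein, then test versions with and without each segment in three independent inductions, leaving the fold and epitopes intact. Dividing each geometric mean by the fully trimmed version's will show what each segment costs. Support for this comes from a single target, so he needs that comparison before blaming induction or folding.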